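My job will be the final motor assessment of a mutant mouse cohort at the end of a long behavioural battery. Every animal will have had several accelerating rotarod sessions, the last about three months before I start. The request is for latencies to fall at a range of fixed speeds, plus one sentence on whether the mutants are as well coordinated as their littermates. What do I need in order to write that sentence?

If the mutants fall sooner, the sentence is easy. A tie is what I have to plan for. Experienced Pgc1α SINE knockouts on C57BL/6J tie with equally trained controls across a demanding range of fixed speeds, even though an unfamiliar reversing rod shows them to be impaired. Whether that extends to my line is an open question, but it means a tie alone can't support "normal". I can't count on the three-month break to have reset anything, either.

So the main thing I need is a hard task these mice have never met, and reversal is the first one to try.

First, I'll pull each animal's rod history, including protocols, numbers of trials and ages.

Second, I'll run the requested test. That means two trials accelerating from 0 to 10 rpm, then two each at 16, 20, 24, 28 and 32 rpm, with a 60-second limit and at least 5 minutes between trials.

Third, I'll add two trials at 10 rpm with the direction flipping about every 15 seconds. Each ends at a fall or at 5 minutes, and I'll compare latencies by genotype. This is the step to protect if time gets short.

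Fourth, I'll repeat their familiar accelerating protocol that same week. Otherwise, a difference from their old scores might just reflect getting older.

If only reversal separates the groups, I'll be tempted to write that practice hid the deficit. That is only a possible explanation even in the Pgc1α mice, where cohort age, site or handling could account for the fixed-speed null. To argue it, I'd need untrained littermates, matched on those three things, to show a clearly larger genotype gap at fixed speeds.

My sentence doesn't depend on that. If the mutants do worse on reversal, I'll report a deficit on that task. If they match throughout, I'll report normal coordination on these tests. The training history goes in either way.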